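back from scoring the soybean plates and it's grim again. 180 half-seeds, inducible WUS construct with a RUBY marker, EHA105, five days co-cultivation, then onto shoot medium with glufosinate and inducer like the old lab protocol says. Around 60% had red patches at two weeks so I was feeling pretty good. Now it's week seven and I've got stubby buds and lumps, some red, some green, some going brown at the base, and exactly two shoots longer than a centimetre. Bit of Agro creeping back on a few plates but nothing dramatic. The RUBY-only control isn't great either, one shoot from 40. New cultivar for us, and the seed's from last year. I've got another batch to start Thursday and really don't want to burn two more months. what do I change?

I'd shorten the WUS induction and ease the selection. Delivery looks fine, and prolonged WUS gives just those stubby buds. Your weak control hints at a cultivar or medium problem too, though one in 40 isn't unusual for soybean.

On Thursday, split the batch four ways, comparing 7 to 10 days of inducer with continuous, each at your usual glufosinate and half that. Give all four a week without selection after co-cultivation. Add 20 uninfected half-seeds with no selection or inducer, and germinate some spare seed on damp paper. Poor germination means new seed, while good germination with poor regeneration points to cultivar or medium. Include Williams 82 or your old cultivar as a benchmark and fallback.

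By four weeks, move to elongation medium without BAP or inducer, with 1 mg/L zeatin riboside, 0.5 mg/L GA3, 0.1 mg/L IAA and at most 3 mg/L glufosinate. Recut the bases every two weeks and use fresh timentin at about 300 mg/L for the Agro. Look for red buds with real leaves by week four for an early read.

Move your current red lumps onto that elongation medium now, with the brown trimmed off. Some may still shoot.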